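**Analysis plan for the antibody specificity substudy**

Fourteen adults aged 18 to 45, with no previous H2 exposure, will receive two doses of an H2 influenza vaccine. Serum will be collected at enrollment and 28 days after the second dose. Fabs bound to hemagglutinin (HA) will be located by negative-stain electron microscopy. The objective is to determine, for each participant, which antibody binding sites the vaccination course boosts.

**Antigens and rationale.** Both visits will be mapped on the vaccine H2 and on H1/NC99, which represents a subtype nearly all adults have met. In humans given H2 vaccine, serum Fabs can appear at a new site on H1 while escaping detection there on H2. This observation is confined to one epitope in one subject, so no frequency is assumed. It nevertheless makes H2 alone an unsafe basis for listing all boosted sites.

**Preparation.** IgG from each visit will be digested with papain. Initially, 500 μg of digest will be combined with 10 μg of HA and held for 16–20 hours at room temperature. Each HA will have its own tube, giving four complexes per participant and 56 overall. Complexes will be purified by size exclusion, deposited at approximately 20 μg/mL, and stained with 2% uranyl formate.

**Image analysis.** For each complex, 100,000–400,000 particles will undergo 2D and 3D classification. Enrollment and final maps will be compared within the same antigen. A site will count as newly visible when it is present at the final visit and undetected at enrollment on that HA. H1 mapping will continue even if the first participants yield no additional sites, because a gain is not expected in everyone.

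**Follow-up measurement.** New visibility does not by itself demonstrate boosting. Whenever a site appears after vaccination on H1 alone, that participant's paired sera will be tested in a quantitative competition assay on H1. The site will be described as boosted if the assay shows a rise, and otherwise as newly detected without a confirmed increase.

**Reporting.** Detections on H2 will be accepted regardless of the H1 result. The combined maps will not be presented as exhaustive. Each participant's table will list every observed site by antigen and visit, alongside any competition result, and sites absent from H2 will be entered as "undetected on H2" rather than "unboosted."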